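A fly larva carrying the inactive version of a neuron-silencing protein can be less attracted to pheromone than a normal larva, possibly through indirect toxicity. Used as the sole baseline, it makes normal attraction look weak and the total deficit small.

In cell culture, a control fluorescent tag can kill lines that handle proteins poorly, probably from the burden of expression. Toxicity measured relative to that tag then looks mild. In each case, the control has already moved in the treatment's direction.

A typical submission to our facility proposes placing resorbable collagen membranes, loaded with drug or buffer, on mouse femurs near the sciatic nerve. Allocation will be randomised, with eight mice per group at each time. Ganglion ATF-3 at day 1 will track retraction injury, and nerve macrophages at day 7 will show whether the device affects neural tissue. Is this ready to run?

The blank membrane is another control whose inactivity is assumed, and whatever it does will be subtracted from the result. If it attracts macrophages, both groups could match, the device would seem to do nothing, and retraction would take the blame.

We would ask for one more group. Beside the rat spine, a collagen sponge holding just buffer can raise macrophage numbers in ganglia and nerves that it probably does not reach physically. Elevated ATF-3 cannot show that surgery is responsible, as surgery alone can match it with fewer macrophages. Your membrane may behave differently, so test it. Include mice with identical dissection and retraction but no membrane, and count macrophages per area in nerve and ganglion. An excess with blank membranes would measure the soaked carrier's contribution.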